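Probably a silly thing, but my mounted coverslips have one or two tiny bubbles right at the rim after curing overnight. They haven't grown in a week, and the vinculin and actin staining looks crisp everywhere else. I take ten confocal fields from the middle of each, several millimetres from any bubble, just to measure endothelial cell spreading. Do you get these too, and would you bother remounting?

I wouldn't remount. A tiny bubble or two at the rim is very common, and usually comes from air trapped as the coverslip goes down or from the mountant shrinking slightly as it cures. Yours are stable, the staining is crisp and your fields are millimetres away, so they won't affect your spreading measurements. Lifting a cured coverslip could easily tear the cells, which is a much bigger risk.

Carry on imaging as you are, and store the slides flat in the dark at the temperature recommended for your mountant. If you want to keep them for months, you can seal the edges with clear nail varnish. The only thing that would change my mind is air creeping inwards towards the area you image, and even then I'd just take the pictures promptly and seal the edge.

For the next batch, let the mountant reach room temperature, avoid shaking it, and lower the coverslip slowly from one side onto the drop. You may still get the odd bubble, and that's fine.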